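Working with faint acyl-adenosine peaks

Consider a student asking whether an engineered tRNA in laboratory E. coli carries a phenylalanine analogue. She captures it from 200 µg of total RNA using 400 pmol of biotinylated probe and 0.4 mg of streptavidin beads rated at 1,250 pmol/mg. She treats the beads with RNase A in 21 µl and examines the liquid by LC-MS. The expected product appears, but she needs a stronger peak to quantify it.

Her best first move is to double the RNA, expecting a useful but perhaps less than proportional gain. The starting bead requirement is 1.25 times the probe amount divided by rated capacity, which her 0.4 mg already meets. Doubling the beads instead could shrink the peak two- to threefold, probably because digestion suffers in a crowded suspension. This guidance rests on limited evidence, so she should compare triplicates at half, the same and double her bead mass. She should adopt the smallest pellet giving nearly maximal signal, then hold beads and RNA constant.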